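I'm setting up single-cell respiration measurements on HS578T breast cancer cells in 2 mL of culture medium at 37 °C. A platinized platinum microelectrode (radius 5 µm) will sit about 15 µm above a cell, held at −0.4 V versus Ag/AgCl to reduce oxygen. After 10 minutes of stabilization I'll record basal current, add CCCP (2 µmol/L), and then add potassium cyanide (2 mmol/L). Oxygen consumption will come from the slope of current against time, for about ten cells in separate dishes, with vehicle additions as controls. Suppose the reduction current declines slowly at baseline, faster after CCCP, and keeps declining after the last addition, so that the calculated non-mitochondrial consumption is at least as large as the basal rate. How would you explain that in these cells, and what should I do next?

I'd expect blocking respiration to let oxygen near the cell recover within seconds to minutes, so the current should rise or level off. Continued decline makes me ask whether the electrode is the same sensor after each addition.

Cyanide adsorbs strongly on platinum and poisons oxygen reduction, and 2 mmol/L is ample to cover even a platinized surface. Falling sensitivity would look like consumption, and vehicle additions wouldn't cancel it. CCCP fouling is possible, but at a thousandth of that concentration it worries me much less.

I also doubt the earlier slopes. One cell cannot appreciably deplete 2 mL, and steady respiration produces a small, steady local gradient. A sustained decline may therefore be drift or fouling by the medium.

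My reading is cyanide poisoning of the electrode, with no evidence for unusually high non-mitochondrial consumption in HS578T cells, so I wouldn't subtract that value. I'd run the whole sequence in cell-free medium, expecting the decline after cyanide to persist. Then I'd use a fresh electrode, substitute rotenone plus antimycin A after checking them cell-free, and test whether respiration is resolvable from near-versus-far currents, compared with a dead cell to account for hindered diffusion.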